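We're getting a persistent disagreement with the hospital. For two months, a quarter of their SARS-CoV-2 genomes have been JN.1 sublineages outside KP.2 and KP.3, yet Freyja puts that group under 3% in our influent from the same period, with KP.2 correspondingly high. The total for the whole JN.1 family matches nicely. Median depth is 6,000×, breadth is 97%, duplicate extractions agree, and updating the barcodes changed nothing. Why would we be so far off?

I suspect Freyja is counting other JN.1 descendants as KP.2. It uses one barcode per lineage, so genomes that independently acquired spike R346T and F456L can fit KP.2's better than their own. Depth, duplicates and bootstraps won't reveal this bias.

1. Compare grouping rules, since the hospital may count aliased KP.2 descendants as other JN.1. Regroup both datasets with the same Pango version and expanded aliases.
2. Rerun your reads through WEPP with a full UShER tree covering those months. It fits individual genomes, extra mutations included, then sums by lineage. Pool any groups its indistinguishable haplotypes span.
3. Check depth and allele frequencies at distinguishing sites, especially spike V1104L, since 97% breadth leaves about 900 bases missing. If coverage is poor, rerun Freyja with --depthcutoff 100 to group indistinguishable lineages, then replace or boost the failing primers.

V1104L at around 75% of the JN.1 signal would support the hospital. If it's near 100% at good depth and the grouping matches, check their genomes for KP.1, which shares it, or for outbreak and out-of-catchment cases. Until then, report KP.2 and the disputed group together.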